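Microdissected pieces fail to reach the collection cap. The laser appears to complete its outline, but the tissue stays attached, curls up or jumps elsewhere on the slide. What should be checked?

The likeliest cause is an incomplete cut that leaves tiny bridges, followed by moisture and static. Watch a test cut on blank membrane. If that fails too, suspect the laser settings, static or slide orientation. If it collects cleanly, suspect the section.

1. If pieces hang on or hinge, refocus and calibrate the laser for that objective. Then slow the cut, raise the power slightly or add a second pass.
2. If fully cut pieces stick, the section may be damp. Finish dehydration with a minute in fresh 100% ethanol and air-dry for a few minutes. Check that the tissue lies on membrane with no liquid trapped beneath.
3. If pieces jump sideways or cling, suspect static. Use an ionizer, block drafts and aim for 40 to 50% room humidity.
4. If pieces curl, reduce the power, cut smaller shapes and avoid prolonged drying.
5. If pieces leave but miss, centre the cap and bring it closer. Gravity systems need the tissue facing down, catapult systems need the pulse energy and focus adjusted, and adhesive lift systems need good cap contact.

Where your system allows, about 20 µl of buffer in the cap helps retain pieces. Cut ten test shapes and count them in the cap before using valuable samples. If losses persist, try thinner sections and adhesive caps, then request a laser alignment check.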